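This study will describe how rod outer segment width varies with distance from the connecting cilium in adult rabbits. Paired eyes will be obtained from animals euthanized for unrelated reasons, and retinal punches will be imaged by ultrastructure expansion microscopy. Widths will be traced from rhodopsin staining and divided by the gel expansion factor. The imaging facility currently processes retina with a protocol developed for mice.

Fixation will be settled before widths are analyzed. The candidate schedule is 4% paraformaldehyde for 3 hours plus 2% for 24 hours, which protects canine outer segments without noticeably restricting expansion. The customary 15 minutes risks uneven swelling, which no single scale factor can correct. Because suitability for rabbits is uncertain, opposite eyes will initially receive one schedule each. Acceptance will require rod and cone shapes resembling unexpanded sections, approximately fourfold gel expansion, and correctly positioned centrin and CEP290. Normal tubulin staining alone will not qualify a sample.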